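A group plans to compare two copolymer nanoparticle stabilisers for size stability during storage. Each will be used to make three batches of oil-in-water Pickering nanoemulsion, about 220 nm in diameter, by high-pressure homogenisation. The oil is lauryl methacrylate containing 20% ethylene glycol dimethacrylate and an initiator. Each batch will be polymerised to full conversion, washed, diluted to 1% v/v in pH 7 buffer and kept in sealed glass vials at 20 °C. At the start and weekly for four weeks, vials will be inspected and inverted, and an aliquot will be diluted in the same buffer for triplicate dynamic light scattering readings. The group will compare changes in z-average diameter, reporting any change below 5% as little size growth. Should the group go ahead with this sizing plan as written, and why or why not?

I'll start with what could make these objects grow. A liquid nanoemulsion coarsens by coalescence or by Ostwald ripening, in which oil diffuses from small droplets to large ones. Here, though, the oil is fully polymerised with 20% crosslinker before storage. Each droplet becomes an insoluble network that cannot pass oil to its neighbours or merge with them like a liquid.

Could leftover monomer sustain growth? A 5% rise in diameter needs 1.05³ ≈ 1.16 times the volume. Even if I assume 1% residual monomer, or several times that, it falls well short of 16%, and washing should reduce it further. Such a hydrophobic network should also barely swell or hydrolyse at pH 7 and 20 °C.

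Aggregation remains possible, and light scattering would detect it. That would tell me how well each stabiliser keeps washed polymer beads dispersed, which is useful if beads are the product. Are they the product here? The group deliberately cures and washes every batch before storing it, and asks about size during that storage. The beads are therefore the material of interest, and I only need to decide whether this schedule would catch them sticking together.

Could the z-average stay flat while substantial aggregation occurred? That is unlikely, because it is weighted by scattered intensity, and clusters both scatter more and diffuse more slowly than single beads. Inversion returns settled material to the aliquot, while inspection should reveal clumps too large to sample. Diluting in the same buffer preserves pH and ionic strength. Very loose flocs might fall apart, but those would not represent lasting growth.

Is the threshold measurable? Readings on a well-behaved dispersion of this size usually repeat within about 1–2%, so a 5% change should stand out, and three independent batches show whether a difference between stabilisers exceeds preparation scatter.

I would go ahead as written. I am confident that the method suits the one plausible growth route left after curing. I cannot say which stabiliser will do better, and if both stay below 5%, little size growth is a fair description of both.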